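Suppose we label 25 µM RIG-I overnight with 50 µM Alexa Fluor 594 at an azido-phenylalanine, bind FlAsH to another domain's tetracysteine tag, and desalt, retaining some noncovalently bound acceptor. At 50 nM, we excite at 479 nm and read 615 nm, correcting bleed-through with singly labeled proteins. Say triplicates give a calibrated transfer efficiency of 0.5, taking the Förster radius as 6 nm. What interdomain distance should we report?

My starting point is that an efficiency of 0.5 puts the dyes one Förster radius apart. But the 615 nm channel sees any excited Alexa Fluor 594, so I need to ask whether the leftover dye could supply that signal without a label at the intended site.

Direct excitation at 479 nm and the FlAsH emission tail are handled by the singly labeled controls, assuming the corrections scale with the dye actually present. Acceptor that has come off the protein cannot accept appreciable energy: at tens of nanomolar, molecules are hundreds of nanometers apart. With only that dye present, I'd see a corrected efficiency near zero.

Dye still stuck to RIG-I could give real transfer. To produce 0.5 alone, though, it would have to sit close to at least half the donors. We started with only two dyes per protein, desalted, and diluted 500-fold relative to labeling. Maintaining that occupancy would need roughly nanomolar affinity or very slow release, which is unlikely for incidental sticking of a sulfonated dye. As a rough illustration, if 10% of proteins kept a stray acceptor that captured all the donor's energy, the true efficiency would be 0.44 and the distance about 6.2 nm. That barely changes the answer. Protein lacking the azide, taken through both labeling steps, would measure this contribution.

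I also wonder about orientation, since FlAsH is held rigidly. The acceptor's flexible linker provides some averaging, and even a twofold error in the orientation factor shifts the distance by only about 12%. That limits precision without undermining the estimate.

Taking the calibration to include acceptor labeling efficiency, I get r = 6 nm × (1/0.5 − 1)^(1/6) = 6 nm. I'd report about 6 nm as the apparent, ensemble-averaged separation of the probes on the two domains, with roughly 1 nm of systematic uncertainty.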